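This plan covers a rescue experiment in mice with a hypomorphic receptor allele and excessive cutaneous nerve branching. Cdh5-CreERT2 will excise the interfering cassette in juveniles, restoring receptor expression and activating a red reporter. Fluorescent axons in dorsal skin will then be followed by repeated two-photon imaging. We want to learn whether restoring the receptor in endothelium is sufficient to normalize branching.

Comparing rescued and unrescued mice cannot establish endothelial sufficiency. This driver also acts in the VE-cadherin-expressing perineurium, where receptor status can affect branching. Any rescue will therefore be credited to Cdh5-expressing cells until the two populations are tested separately.

We will locate recombination in thick sections, searching single confocal planes for red, CD31-negative sheaths around neurofilament-positive bundles. Receptor restoration will be measured in reporter-sorted cells, with perineurium defined by Krt19, Slc2a1, Itgb4 and Perp in the absence of Pecam1.

The key addition is a Krt19-CreERT rescue arm, which leaves skin vessels uncorrected. Its endpoint will be branch points per labeled nerve structure, compared with labeled nerves in mutants whose receptor is not restored. Imaging sessions will be aligned by hair cycle stage, and follicles will be monitored because they also recombine.

Improvement would support perineurial action. Failure could reflect sparse recombination and would not establish a vascular mechanism, which requires rescue with a verified perineurium-sparing driver. Existing support comes from limited deletion work, so reversibility is itself under test.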